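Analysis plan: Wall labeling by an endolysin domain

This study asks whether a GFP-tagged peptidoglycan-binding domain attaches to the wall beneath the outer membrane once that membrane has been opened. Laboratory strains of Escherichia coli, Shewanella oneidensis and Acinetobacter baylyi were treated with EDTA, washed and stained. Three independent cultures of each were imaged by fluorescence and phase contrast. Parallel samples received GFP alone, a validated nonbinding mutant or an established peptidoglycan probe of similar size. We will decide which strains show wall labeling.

The target in this study lies beneath the outer membrane, which normally excludes a protein of this size. EDTA-treated cells are therefore the appropriate material.

Treatment causes false negatives when the aim is to learn which native surfaces a probe recognizes, because ligands may leave with lipopolysaccharide or a disrupted S-layer. That aim requires untreated cells of every species. Here the question concerns peptidoglycan, which EDTA does not extract, so the analysis will proceed on the existing images.

1. We will outline cells in phase contrast without viewing the fluorescence channel. Debris, lysed cells and overlapping cells will be excluded by the same criteria in all samples.
2. We will confirm access using the established peptidoglycan probe. A preparation in which that probe fails to label will be recorded as a technical failure and repeated.
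3. For each cell, we will calculate corrected intensity as mean cell fluorescence minus mean local background. Only unsaturated images taken with matching settings will be compared.
4. For each culture, we will subtract the median corrected intensity of the GFP-only sample from that of the fusion sample. We will make the same calculation for the mutant. The culture will be the unit of replication, and all three values will be shown.
5. We will inspect the distribution of signal. A peripheral outline, with or without septal labeling, will be considered consistent with wall binding.
6. We will call a strain positive when the fusion shows that pattern and exceeds both negative controls in every culture. Where access is confirmed but the fusion matches the controls, we will report no detectable wall labeling. Disagreement among cultures will be reported as inconclusive.

Conclusions will refer to permeabilized cells of the tested strains. Any statement about killing by the parent endolysin will require a separate assay.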